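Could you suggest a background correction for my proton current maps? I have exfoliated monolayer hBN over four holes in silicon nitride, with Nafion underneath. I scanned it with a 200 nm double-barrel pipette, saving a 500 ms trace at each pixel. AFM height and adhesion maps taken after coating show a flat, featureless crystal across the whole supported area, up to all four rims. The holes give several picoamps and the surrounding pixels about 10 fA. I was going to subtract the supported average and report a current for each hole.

Your supported average is a suitable blank, so go ahead.

Supported crystal can be a poor blank when a wrinkle leaves a cavity that connects to a polymer-backed hole. Protons may then cross the crystal and travel along the cavity, probably through trapped water. That route needs a wrinkle. Your AFM maps show none, they cover every hole, and they were taken after coating, which can itself create wrinkles. There is no channel to trace or exclude here.

1. Average the last 100 ms of each trace, checking that the current has settled by then. This keeps the landing transient out of the result.
2. Use the current between the barrels to confirm that the meniscus wetted supported and suspended pixels alike. Remove failed landings.
3. Mark the hole outlines from the AFM map. Leave a margin of at least one meniscus width around each, because strained rims can be active and a droplet at the edge samples both regions.
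4. Pool the supported pixels outside those margins. Their mean is the blank, and their standard deviation describes the noise. A level around 10 fA is an ordinary noise floor.
5. For each pixel over a hole, calculate corrected current = settled current − mean blank. With picoamp signals, this changes the answer by less than one percent.
6. Histogram the logarithm of current magnitude separately for the support, rims and hole interiors. Report the median and spread for each hole, keeping rim values separate and stating the probe size.
7. Complete the usual controls. Bare Nafion should give far larger currents, and thick hBN should give nothing detectable.

You can then report the corrected values as local proton currents through the monolayer.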